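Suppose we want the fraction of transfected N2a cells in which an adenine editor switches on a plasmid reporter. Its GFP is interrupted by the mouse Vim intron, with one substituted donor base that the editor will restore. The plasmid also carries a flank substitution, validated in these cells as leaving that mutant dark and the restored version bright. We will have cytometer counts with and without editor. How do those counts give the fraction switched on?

Green cells comprise switched cells and unswitched cells that cross the gate anyway. If a fraction f switches and is detected, and unswitched cells score positive with probability b, the green fraction is p = f + (1 − f)b. Hence f = (p − b)/(1 − b).

This works best when b is small. With consensus flanks, single donor mutants of this intron fluoresce unedited, so both bases must be changed. Here the flank substitution already makes the single mutant dark. Keep the construct, take b from the no-editor wells, and apply the formula.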